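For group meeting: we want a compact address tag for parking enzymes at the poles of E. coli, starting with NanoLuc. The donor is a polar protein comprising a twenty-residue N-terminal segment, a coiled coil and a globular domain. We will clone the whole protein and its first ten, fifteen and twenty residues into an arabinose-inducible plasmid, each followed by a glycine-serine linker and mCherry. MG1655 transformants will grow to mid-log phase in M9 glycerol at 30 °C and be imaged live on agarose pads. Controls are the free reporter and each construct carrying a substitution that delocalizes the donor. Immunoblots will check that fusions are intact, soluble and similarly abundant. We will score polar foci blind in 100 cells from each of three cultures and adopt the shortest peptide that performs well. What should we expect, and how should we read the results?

We expect the whole protein to reach the poles, but the peptides are less certain. A short N-terminal segment may bind the membrane or a polar partner only weakly, relying on the coiled coil to present several copies together. Removing that support could leave all three peptides diffuse even if they contain the true targeting sequence.

If they do form foci, inclusion bodies are the obvious worry, since these also collect at poles. Soluble fusions and diffuse substitution controls at similar abundance would make that unlikely. Live imaging avoids fixation artifacts, the flexible linker should contribute little binding, and blind scoring across three cultures is adequate for a clear difference.

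That leaves mCherry itself. Although nominally monomeric, it can promote clustering when a fusion partner concentrates it locally, so it might replace some of the association lost with the coiled coil. Every control could then pass. Free mCherry would be diffuse because nothing concentrates it, the substituted peptide would be diffuse because it cannot bind, and reversible clusters could appear soluble after lysis. We would have shown that the peptide is necessary while mistaking it for sufficient, and it could fail on monomeric NanoLuc. We cannot say how likely this is, but selecting the shortest working peptide favors the candidate most dependent on such help.

We will run the screen as planned and read positive peptides as candidates that work with mCherry. Before adopting one, we will fuse each positive peptide and its substituted version to NanoLuc, with no fluorescent protein attached, and locate the enzyme by anti-NanoLuc immunofluorescence alongside a whole-donor NanoLuc fusion. Our tag will be the shortest peptide that still puts the enzyme at the poles.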